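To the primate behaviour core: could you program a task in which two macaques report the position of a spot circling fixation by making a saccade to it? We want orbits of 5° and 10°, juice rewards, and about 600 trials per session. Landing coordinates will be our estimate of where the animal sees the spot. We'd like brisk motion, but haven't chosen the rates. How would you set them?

We can, but your estimate of perception will pass through a motor act. Whenever that is so, the act may lose accuracy while the subject is still following the stimulus perfectly well, and a speed chosen for what can be followed will be too high.

In people, attention keeps up to about 2 revolutions per second, but saccades land inside the orbit at far lower rates. The cause is uncertain, and we can only suspect the same in macaques. If it holds, you would conclude that the animals see the spot displaced inwards, especially on the larger orbit, when the error may lie in the movement.

We suggest setting the ceiling from saccade gain, which is amplitude divided by radius. The human shortfall appears to depend on linear speed, with a gain of 0.85 at about 20°/s. Dividing by the circumference gives provisional limits of 0.64 rev/s at 5° and 0.32 rev/s at 10°. If the rates must match, use 0.32 for both.

We would first pilot each animal with stationary spots and speeds of 10, 20 and 40°/s, blanking the spot at saccade onset. We would record and reward short saccades too, since a tight window around the orbit would conceal them. Each animal's ceiling will then be the speed at which its own gain drops to the lowest value you can accept.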